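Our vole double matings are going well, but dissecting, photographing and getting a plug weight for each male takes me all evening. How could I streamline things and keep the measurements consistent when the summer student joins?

First, stop trying to get each male's weight from split or fused plugs. Even after a clean break, the cervical piece in bank voles can hold both males' material, and the rear only part of the second male's. Get individual sizes from single matings after a week's rest, or use seminal vesicle mass once you've checked that it predicts those weights.

Then do only the time-sensitive steps that evening, which are dissecting, photographing and taking wet weights. Image measurements and any genotyping can be batched in daytime.

- Prepare labelled tubes, ID cards and a data sheet beforehand, and stagger pairings so females don't queue. Keep the interval from ejaculation to dissection fixed.
- Leave the camera on a stand with locked settings and a scale. Take one picture in place and one after removal.
- Blot the same way each time, say five seconds per side, and weigh immediately to 0.1 mg. Alternatively, cap plugs in preweighed tubes and weigh them together at the end.
- Record each piece's position and weight, plus the total. For possibly mixed plugs, enter both males' weights as missing, mark first-plug retention as unconfirmed and report how many there were.
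- Give the student a one-page illustrated protocol and five to ten supervised dissections. Score the same photographs independently, blind to treatment, to check agreement.

Once you're both working, have one person dissect while the other photographs, weighs and records. If you swap, balance roles across treatments and log who did what.

If weighing remains the bottleneck, dry plugs to constant mass at about 60°C and weigh weekly. That removes blotting differences, but is best started with a new experiment, since dry and wet weights aren't interchangeable.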